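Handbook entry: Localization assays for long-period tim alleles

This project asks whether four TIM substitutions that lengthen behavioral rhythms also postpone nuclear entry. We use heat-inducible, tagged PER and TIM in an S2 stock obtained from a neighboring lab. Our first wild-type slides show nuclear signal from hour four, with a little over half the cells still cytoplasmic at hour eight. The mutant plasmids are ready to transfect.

Most people would now run the mutants and compare their lags with wild type. However, this stock may have too little importin α1, the adaptor that imports TIM and its passenger PER. A shared bottleneck could mask differences between alleles.

1. Pilot wild type with constitutive importin α1 versus empty vector, and immunoblot for the endogenous protein. This matters most, because differences between sublines are largely inferred. Faster or fuller entry with importin shows limiting capacity.

2. Choose full-length importin. Without its importin-β-binding domain, it grips TIM but imports poorly.

3. If capacity is limiting, give every allele the same importin dose. Retain wells without it, since a surplus might cover a weak defect.

4. Include PER plus importin without TIM. It should stay cytoplasmic, confirming that entry still requires TIM.

5. After two days, induce at 37°C for 30 minutes. Collect at 0, 1, 2, 3, 4, 6 and 8 hours to catch early entry.

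6. Classify at least 100 cells per condition blind, distinguishing uniform from nuclear so that partial entry stays visible. Compare onset and plateau.

7. Follow up in pacemaker neurons, because importin supply does not seem to set period in flies.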